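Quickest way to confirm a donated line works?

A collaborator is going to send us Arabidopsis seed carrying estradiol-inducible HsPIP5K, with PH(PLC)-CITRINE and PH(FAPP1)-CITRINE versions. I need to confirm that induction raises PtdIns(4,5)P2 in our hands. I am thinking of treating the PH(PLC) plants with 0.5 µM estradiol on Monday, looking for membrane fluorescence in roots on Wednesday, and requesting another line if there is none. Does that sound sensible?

You could end up replacing an excellent line. Expect cytosolic PH(PLC) on Wednesday even with massive conversion of PtdInsP into PtdInsP2 in the seedlings.

Confirm it biochemically, with three induced and three mock batches of three six-day-old seedlings. Feed each batch 10 µCi of ³²P-orthophosphate for some 20 hours, extract, and quantify the two lipids by phosphorimaging after thin-layer chromatography. Spend your confocal slot on PH(FAPP1), whose departure from the plasma membrane gives qualitative backing. If label moves into PtdInsP2 on induction, accept the line.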